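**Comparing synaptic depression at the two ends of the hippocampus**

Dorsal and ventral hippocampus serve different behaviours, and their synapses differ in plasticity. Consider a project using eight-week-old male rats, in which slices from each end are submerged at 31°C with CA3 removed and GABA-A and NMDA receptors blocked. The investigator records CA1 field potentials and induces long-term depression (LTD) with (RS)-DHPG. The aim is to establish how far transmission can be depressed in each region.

Most people would first apply the standard 100 µM to both regions and compare the means. That concentration nearly saturates receptor assays, yet it produces only around half-maximal LTD. Expect an EC50 near 120 µM dorsally and 70 µM ventrally. A comparison at 100 µM therefore understates both ceilings and mixes capacity with sensitivity. Reaching the dorsal ceiling takes about 1 mM.

1. Assign each slice to one ten-minute treatment with vehicle or 10, 30, 100, 300 or 1,000 µM. Include 3 mM dorsally to establish that the curve has flattened.

2. Prepare the drug freshly in saline and check its pH, allowing 3.7 mg for 20 mL at 1 mM. Avoid making this from a 10 mM stock in water, which dilutes the saline by a tenth.

3. Standardise the cutting method, because it alters absolute LTD, and retain only the first four or so complete slices from each end.

4. Collect input/output curves from one to ten times threshold, at baseline and after 40 minutes of washout. To allow for changing fibre recruitment, fit a line to field EPSP slope against fibre volley amplitude. Calculate LTD (%) = 100 × (1 − final gradient / baseline gradient).

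5. For each region, fit LTD = maximum × C^h / (EC50^h + C^h), where C is concentration and h is a freely fitted Hill slope. Use one extra sum-of-squares F test for the maxima and another for the EC50 values.

6. Accept a ceiling only when the two highest concentrations produce similar LTD and the fit constrains it well. Assess other readouts separately, since EPSP-to-spike potentiation can saturate earlier.

These guide values rest on little data. Re-establish the plateau for other ages, later measurements or repeated applications. Because selectivity in the millimolar range has not been established, verify that fibre volleys are unchanged and that blocking mGlu1 and mGlu5 together prevents LTD.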